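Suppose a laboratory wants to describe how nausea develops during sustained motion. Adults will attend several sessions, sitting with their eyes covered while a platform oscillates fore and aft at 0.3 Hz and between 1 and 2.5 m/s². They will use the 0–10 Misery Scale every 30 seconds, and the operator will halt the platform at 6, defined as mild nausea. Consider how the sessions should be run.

**1. Can participants be told that the session will end well short of vomiting?**

No. Although most reach 6 repeatedly without reported retching, about a quarter retch or vomit within half a minute of that rating in one or more of their sessions. This happens even when they may report changes between prompts.

**2. Someone's score stays at 4 for several minutes. Can the operator step away?**

No. Ratings can level off and then jump. Fitting the Oman sickness model adds no reassurance, because with unchanging motion it cannot produce a jump after a plateau.

**3. What should this laboratory change?**

Above all, it should disclose vomiting in the consent form and keep bags and cleaning equipment beside the platform. Provision for one session in four is a conservative allowance for an uncertain rate. If avoiding vomiting were the priority, the first things to test would be stopping at 4 or 5 and stopping at any yes to a direct nausea question, though their benefit remains unconfirmed. This laboratory needs nausea data, so it should retain 6 and prepare accordingly.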